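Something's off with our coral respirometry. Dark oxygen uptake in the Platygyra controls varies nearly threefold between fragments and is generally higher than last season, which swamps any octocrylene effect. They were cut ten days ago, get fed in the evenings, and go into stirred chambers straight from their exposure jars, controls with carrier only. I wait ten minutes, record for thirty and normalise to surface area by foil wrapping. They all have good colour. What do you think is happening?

My best bet is that they're still healing. Ten days is short for Platygyra, and repair plus microbes on cut skeleton can raise oxygen uptake unevenly despite good colour. Plot uptake against the proportion of cut surface, and allow three to four weeks, until tissue covers the margins.

Also check these, in order:

- Digestion raises respiration for hours, and fragments catch different amounts. Withhold food for 24–48 hours and measure at a fixed time.
- Ten minutes may not clear the effects of handling and recent light. If your existing traces flatten with time, allow 30–60 minutes of dark settling with flushing, and keep oxygen above 80% saturation.
- Carrier can feed bacteria. Run blanks with jar water and bare plugs, clean exposed skeleton, and keep solvent at or below 20 µL/L, alongside a seawater control. If it's dimethylformamide (DMF), aim for about 6 µL/L or less, since routine doses can make Montipora digitata eject its mesenterial filaments (digestive threads) despite good colour. Platygyra may differ, so score ejection in both controls before feeding. If it's more frequent with carrier, use less or try solvent-free passive dosing.
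- Foil misses tissue in the valleys, inflating rates unevenly. If normalising increases the CV, try photogrammetry, or wax dipping at the end.

The quickest test is to rerun six controls fasted and settled, with blanks. If the spread shrinks, it's the protocol. If the same fragments stay high, wait another fortnight. Next time, measure each fragment before exposure and analyse its proportional change, which cancels the area error.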